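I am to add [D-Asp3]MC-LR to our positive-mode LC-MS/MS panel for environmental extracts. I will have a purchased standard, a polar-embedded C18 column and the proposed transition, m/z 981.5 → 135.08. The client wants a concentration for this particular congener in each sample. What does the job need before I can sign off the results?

Isomers missing an Adda backbone methyl share this transition and overlap the analyte on this column, so any present get counted. Their usual environmental levels are unknown. I'll therefore run real extracts beside the standard, looking under the peak for 553.3, 361.2 and 585.3 rising together beyond what the standard shows. For separate measurement I'd try 539.3, unproven as a quantifier, and confirm separation from [Dha7]MC-LR, which also gives it. If the trio is absent at adequate sensitivity, I'll proceed. If it appears, I'll report summed isomers until I've validated a selective transition.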